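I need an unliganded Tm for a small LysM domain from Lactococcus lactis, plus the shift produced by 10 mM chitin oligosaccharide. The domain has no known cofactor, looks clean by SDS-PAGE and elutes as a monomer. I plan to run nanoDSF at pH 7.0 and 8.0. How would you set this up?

Melt Chelex-treated and untreated samples side by side. Even a clean protein without a known metal site can carry stray zinc that inflates Tm. Reserve half the protein, then treat the remainder, the buffer and the sugar separately with washed, pH-equilibrated resin at about 50 mg/mL for an hour. Remove it, recheck pH and concentration, and run matched triplicates with and without sugar at each pH. If treatment lowers Tm beyond scatter, confirm with EDTA and metal add-back. Report the treated baseline, and take the shift as Tm(treated, with sugar) − Tm(treated, alone).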